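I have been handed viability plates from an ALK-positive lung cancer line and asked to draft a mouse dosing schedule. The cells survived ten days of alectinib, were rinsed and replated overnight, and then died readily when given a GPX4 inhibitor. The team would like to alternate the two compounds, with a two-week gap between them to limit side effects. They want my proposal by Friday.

That gap assumes the survivors stay vulnerable once ALK is working again. Do these plates show that? Nobody measured phospho-ALK, and it can remain suppressed a day after alectinib is removed. I may be looking at what was effectively a combination treatment.

Before scheduling any mice, I need to repeat their exact rinse and replating, then blot phospho- and total ALK on days 0, 1, 3, 7 and 15, plus dosing and readout. Taking r as phospho/total, recovery is (r_washout − r_on-drug)/(r_parental − r_on-drug). Phospho-ERK won't do, since bypass signalling can restore it. Recovery timing is poorly mapped, so I can't borrow a date.

At the earliest recovery, I'll test the GPX4 inhibitor with and without alectinib, beside parental, on-drug and freshly washed cells. I'll recheck alectinib tolerance too, because it fades off drug.

Killing without alectinib would support sequential dosing, provided sensitivity lasts through the gap. If tolerance and sensitivity vanish together, dependence on ALK suppression stays unresolved. Friday's proposal will say "sensitive in inhibitor-free medium one day after washout; ALK may still be suppressed."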